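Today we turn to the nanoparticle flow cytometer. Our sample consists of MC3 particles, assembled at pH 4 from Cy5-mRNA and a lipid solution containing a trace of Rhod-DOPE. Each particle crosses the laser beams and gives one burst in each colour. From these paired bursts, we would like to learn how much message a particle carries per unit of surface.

You might divide Cy5 by rhodamine, but that divides one volume signal by another, giving nearly the same answer at every size. The negative dye is probably drawn into the core by the positive lipid during mixing, just as mRNA is, although that mechanism is unproven. Make the particles with a labelled PEG-lipid and divide by its burst instead, because it follows area. To verify this, plot log dye against log cargo for loaded particles. Given uniform loading, expect a slope of 1 for Rhod-DOPE and 2/3 for the PEG-lipid.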